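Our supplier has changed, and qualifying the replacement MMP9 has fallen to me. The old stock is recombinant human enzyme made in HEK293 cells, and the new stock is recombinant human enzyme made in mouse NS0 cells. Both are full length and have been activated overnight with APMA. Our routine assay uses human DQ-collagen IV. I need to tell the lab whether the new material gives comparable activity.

I should run the two stocks side by side in our usual collagen IV assay. I would choose another substrate if one were mouse MMP9, which, on limited evidence, can be active yet give no detectable digestion of human DQ-collagen IV at 1 nM. Here the mouse cells are only the production host. Both vials contain the human protein, which gives a usable signal on this substrate.

Each stock will go in at 1 nM with 25 µg/ml collagen from a single lot, alongside wells without enzyme. I will follow fluorescence for three hours at 37°C, exciting at 495 nm and collecting at 515 nm, and I expect both traces to climb. A few dilutions on the same plate will show the range in which the initial rate scales with the amount of enzyme. Within that range, I will compare (sample slope − blank slope) / enzyme concentration.

If the replacement is weak while the old stock behaves normally, the ordinary interpretation applies, and I will look into its activation, concentration and quality.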